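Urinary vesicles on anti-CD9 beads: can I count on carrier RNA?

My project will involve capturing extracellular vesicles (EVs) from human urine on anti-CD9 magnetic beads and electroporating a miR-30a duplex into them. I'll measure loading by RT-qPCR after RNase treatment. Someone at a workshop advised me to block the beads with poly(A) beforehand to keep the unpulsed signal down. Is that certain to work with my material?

**Best answer:** It isn't certain, but it is the right default. With HEK-293 EVs on anti-CD81 magnetic polystyrene beads, duplex mimic sticks to the coated beads and partly survives washing and RNase. This inflates the unpulsed reading and makes electroporation look weak. Poly(A) removes part of that background, while additional washing or RNase does little. Your vesicles and antibody differ, so treat the same background as a live possibility.

Start with 25 µg/mL poly(A) in electroporation buffer for 5 minutes at room temperature, before adding mimic to 10 ng/µL. Pulse, then rest the samples in 5 mM EDTA on ice for 45 minutes. Collect the beads, wash once with 200 µg/mL RNase A in TE, and rotate in fresh RNase solution for 20 minutes at room temperature.

In your first run, include unpulsed EV-beads with and without poly(A), cleaned up identically. If your beads adsorb mimic in the same way, expect less miR-30a in the blocked tube. On that result, keep the blocker and report U6-normalized loading against the blocked, unpulsed sample.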